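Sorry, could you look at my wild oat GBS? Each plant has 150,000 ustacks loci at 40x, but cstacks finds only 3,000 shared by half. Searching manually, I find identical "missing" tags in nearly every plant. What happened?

My best bet is cstacks itself, which can silently lose shared tags, especially at high depth. The cause is uncertain and may depend on version, so compare this alternative on a dozen plants:

- Pool their ustacks consensus sequences, labelled by plant, into one FASTQ with dummy high qualities.
- Run ustacks with -m 1, since each record is a whole locus, starting at -M 1.
- Keep tags found in half the plants, and collapse those at least 98% identical so alleles map together. Tighten this if excess heterozygosity suggests merged subgenomes.

If you recover nearly all the shared cstacks tags plus many more, scale up, align with Bowtie 2 and call with GATK.

Otherwise, trace about 20 missing tags through the ustacks, catalog and matches files:

1. If each hits several catalog entries, as hexaploid subgenome copies can, sstacks discards them. Try M of 1 or 2 with n from 0 to 2. Wild oat mostly selfs, so favour settings that raise sharing while keeping heterozygosity low.
2. If copies differ in length or starting position, which a text search hides, retrim consistently and rebuild.
3. If tags are in the reads but absent or blacklisted in ustacks, suspect repeat filtering or overmerging. Lower M and check the logs.
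4. If there is one clean catalog entry but no matches, check for duplicate sample IDs, unfinished jobs or matches from an older catalog.

If sharing stays poor, align to a hexaploid oat genome, keep reads with mapping quality of at least 20 and run gstacks. At 40x, you shouldn't need more sequencing.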